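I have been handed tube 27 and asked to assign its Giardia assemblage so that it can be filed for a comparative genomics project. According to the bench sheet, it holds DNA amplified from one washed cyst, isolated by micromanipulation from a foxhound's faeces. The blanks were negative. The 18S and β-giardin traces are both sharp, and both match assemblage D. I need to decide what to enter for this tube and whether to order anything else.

Enter assemblage D and order nothing more. I would distrust this agreement if I were clearing the dog of zoonotic carriage from a whole faecal extract. That pools many cysts, and both PCRs can amplify D while passing over B, so I would need a successful assay capable of exposing B. But the sheet says that this DNA came from one washed cyst, which leaves no second population to be outcompeted. My entry describes only that cyst, and the matching sequences support it. I will file the tube this afternoon.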